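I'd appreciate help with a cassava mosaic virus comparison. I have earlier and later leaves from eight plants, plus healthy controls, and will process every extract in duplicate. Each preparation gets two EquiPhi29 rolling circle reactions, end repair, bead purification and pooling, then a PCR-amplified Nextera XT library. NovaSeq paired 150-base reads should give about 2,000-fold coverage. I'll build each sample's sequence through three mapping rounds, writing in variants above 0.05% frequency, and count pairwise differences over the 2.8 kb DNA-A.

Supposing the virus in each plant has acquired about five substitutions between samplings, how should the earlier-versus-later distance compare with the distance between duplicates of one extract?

The step that concerns me is writing in variants above 0.05%. At 2,000-fold coverage, that frequency is one read, so two matching errors will pass, and one will do wherever coverage dips. Rolling circle amplification, library PCR and sequencing together plausibly give a rough error rate of 0.03–0.1% per base, or about one or two wrong reads at each position.

To preserve a five-substitution signal, false calls would need to affect well under one site in a thousand. Here, roughly several percent to tens of percent could pass, meaning hundreds of positions across 2.8 kb. These will largely differ between duplicates, as will sampling of real rare variants. Pooling two reactions dilutes amplification errors but does nothing about later ones. Remapping won't cure it either, because each round applies the same threshold to the same erroneous reads. You would escape only if your software actually retains the majority base regardless of that setting.

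As described, expect the earlier-versus-later and duplicate distances to be about equally large, probably hundreds of differences, with the five real substitutions lost in their scatter. Build each consensus from the majority base instead, masking poorly covered positions, and analyse minority variants separately at roughly 1–3% or above, requiring them in both duplicates. You can do this with the same reads. Duplicates should then differ at zero or nearly zero sites, and earlier versus later leaves at about five, provided those substitutions have become the majority.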